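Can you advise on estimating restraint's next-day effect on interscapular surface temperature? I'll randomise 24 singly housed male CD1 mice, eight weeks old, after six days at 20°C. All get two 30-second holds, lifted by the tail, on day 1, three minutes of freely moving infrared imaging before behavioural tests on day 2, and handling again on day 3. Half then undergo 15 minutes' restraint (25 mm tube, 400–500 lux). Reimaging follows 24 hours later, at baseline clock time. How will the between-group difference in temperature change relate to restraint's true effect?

I want to work out what separates the groups besides restraint. Tail handling, behavioural testing and continued adjustment to single housing at 20°C could all shift interscapular temperature between images, and the second imaging session is less novel than the first. That would spoil a simple before-and-after comparison. Here, though, both randomised groups share that history and are imaged at the same clock time, so the common drift subtracts out.

Would it fail to cancel if cool housing and handling had already pushed brown fat to its limit? Mice at 20°C are actively producing heat, but they retain considerable thermogenic reserve, and brief holds are unlikely to exhaust it a day later. Prior handling might modify the response somewhat, but I see no reason to expect a ceiling that hides it.

I also wonder whether restraint changes the measurement itself. A 25 mm tube is snug for a male CD1, and wet or ruffled fur alters apparent surface temperature in a way the controls would not share. That could matter immediately after release, but 24 hours allows ample drying and grooming. Restrained mice might also react more strongly to being moved for imaging. That would be a real consequence of restraint, although it means I would describe the outcome as temperature during the imaging session, without equating it to undisturbed resting temperature.

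I therefore expect the mean change in restrained mice minus the mean change in controls to estimate the true next-day effect without appreciable systematic bias. It applies to the whole procedure, including the bright light, in previously handled mice at 20°C. With 12 per group, the 95% confidence interval will extend roughly 0.85 standard deviations of the individual changes on either side, or about 0.4°C if that standard deviation is 0.5°C. I would run it as planned.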